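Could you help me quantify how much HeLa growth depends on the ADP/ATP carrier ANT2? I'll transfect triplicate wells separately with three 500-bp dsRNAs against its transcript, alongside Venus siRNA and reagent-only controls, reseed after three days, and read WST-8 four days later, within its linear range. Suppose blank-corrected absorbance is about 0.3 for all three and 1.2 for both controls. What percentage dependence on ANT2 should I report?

Your readings give 1 − 0.3/1.2, or a 75% fall in WST-8 signal. Calling that ANT2 dependence requires the controls to share every effect of the treatment except loss of ANT2, so the length of the RNA matters.

My main concern is toxicity unrelated to the target. HeLa cells respond to transfected dsRNA longer than about 30 bp through innate antiviral sensors. A 500-bp duplex can activate PKR, which shuts down translation, as well as OAS/RNase L and interferon signalling, leading to arrest and apoptosis. To mislead you, this would need to account for a sizeable part of the drop, and over seven days it could easily account for all of it. Your Venus siRNA is too short to provoke a comparable response, and reagent alone will not do so, which means both controls can look healthy. Agreement among the three dsRNAs is no reassurance either, since the response depends on length and largely ignores sequence.

Unintended silencing is also possible, particularly of the closely related ANT3, because long duplexes cover many shared stretches. That could exaggerate a real phenotype, but it is probably secondary to the antiviral response, which needs no sequence match.

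You should not report any percentage dependence from this experiment. You can say that the long dsRNAs reduced the signal by 75%, most likely largely through nonspecific toxicity, and I would expect a 500-bp Venus dsRNA to cause a similar fall. Even confirmed ANT2 knockdown would not separate the two effects. Repeat with two or three ANT2-specific siRNAs of about 21 nucleotides at low nanomolar concentration, against a matched control siRNA. Confirm that ANT2 protein falls while ANT3 is spared, and rescue with siRNA-resistant ANT2. Count cells as well, since WST-8 reflects metabolism, and report the rescuable reduction in cell number at your measured level of knockdown.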